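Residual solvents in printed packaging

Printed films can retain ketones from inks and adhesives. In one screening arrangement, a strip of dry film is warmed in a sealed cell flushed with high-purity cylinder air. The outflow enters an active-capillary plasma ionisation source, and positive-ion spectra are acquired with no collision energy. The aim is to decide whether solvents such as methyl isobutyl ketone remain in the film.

An absent MH⁺ peak cannot clear the film under these conditions, and neither can an absent NO⁺ adduct. Without water, ionisation may proceed mainly through proton donation by m/z 29, thought to be N₂H⁺. Nitrogen binds protons about 320–350 kJ/mol more weakly than small ketones do, and this surplus shatters the product. The full scan then resembles a product-ion spectrum of MH⁺. Look for 29 in a blank, humidify about three quarters of the flow and allow at least eight minutes before measuring MH⁺. Because few ketones have been characterised, verify each solvent with a standard.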